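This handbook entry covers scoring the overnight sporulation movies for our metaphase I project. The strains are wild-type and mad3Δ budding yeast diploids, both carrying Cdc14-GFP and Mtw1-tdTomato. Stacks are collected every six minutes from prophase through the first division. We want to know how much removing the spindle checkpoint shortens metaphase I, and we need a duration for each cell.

Most people would take nucleolar Cdc14 release as anaphase I onset, and here that is right. The marker misleads in mad1Δ and mad2Δ meiosis, where release often precedes kinetochore splitting and bulk Rec8 loss is needed instead. Those mutants also reach metaphase slowly, which calls for timing that stage separately. Our deletion is mad3Δ, which preserves the order of events, so use the existing movies.

1. Find the frame where the scattered kinetochores gather into one cluster. This marks prophase exit and ensures that you follow the division from its start.
2. Note when that cluster becomes two, because this marks entry into metaphase I.
3. Note when Cdc14 leaves the nucleolus. In both strains, this reliably follows splitting and is a reasonable anaphase call.
4. Subtract the splitting time from the release time for each cell, so that you can compare whole distributions between genotypes.
5. Report the difference as the shortening of metaphase. Interpret any segregation errors cautiously, because mad3Δ also affects how chromosomes associate with the spindle.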